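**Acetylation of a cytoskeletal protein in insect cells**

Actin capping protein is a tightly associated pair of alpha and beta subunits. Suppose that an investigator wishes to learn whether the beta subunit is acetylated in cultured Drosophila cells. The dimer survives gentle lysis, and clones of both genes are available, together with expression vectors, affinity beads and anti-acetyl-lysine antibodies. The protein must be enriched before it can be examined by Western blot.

Most people would begin by tagging the beta subunit. However, a terminal tag can suppress a protein's acetylation while leaving assembly intact, giving a false negative. The evidence comes from the yeast septin Shs1, and other proteins may be more tolerant.

The safer design places the tag on alpha. Choose a fusion that migrates well away from beta, purify the intact dimer, and blot the untagged beta that accompanies it. Express the signal per amount of beta recovered. Trust a tagged beta only after its ratio has matched this reference.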